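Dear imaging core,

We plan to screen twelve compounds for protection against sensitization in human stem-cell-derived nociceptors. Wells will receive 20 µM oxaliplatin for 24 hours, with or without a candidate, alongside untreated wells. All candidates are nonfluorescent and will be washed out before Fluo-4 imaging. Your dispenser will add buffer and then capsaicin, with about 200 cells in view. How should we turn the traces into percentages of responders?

Dear colleagues,

Compound fluorescence troubles many screens, but your candidates have none and will be washed away.

I would think harder about the buffer step, which is the obvious definition of "no response" but also does something to the cells. A reference that produces part of the measured effect makes that effect look smaller. Fly larvae carrying a supposedly inactive neuronal silencer, for example, can lose some attraction to pheromone, possibly through toxicity, so using them as normal understates the silenced animals' deficit.

Your dispenser pushes liquid across the neurons, and after this oxaliplatin exposure they can answer with real calcium signals. A cutoff calculated from those signals would rise and exclude capsaicin responders. Oxaliplatin alone could look harmless, leaving no sensitization for a useful candidate to prevent.

We should therefore use a capped cutoff. For each addition, we'll record 10 seconds of baseline and 35 seconds of response, and take smoothed peak minus baseline. Before looking at candidates, we'll pool the untreated wells and fix one ceiling above their buffer noise but below clear capsaicin responses, with camera settings locked. Each well's cutoff will be its own buffer mean plus three standard deviations, never exceeding that ceiling. You'll receive two percentages per well: cells above the cutoff with capsaicin, and cells above the ceiling with buffer.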